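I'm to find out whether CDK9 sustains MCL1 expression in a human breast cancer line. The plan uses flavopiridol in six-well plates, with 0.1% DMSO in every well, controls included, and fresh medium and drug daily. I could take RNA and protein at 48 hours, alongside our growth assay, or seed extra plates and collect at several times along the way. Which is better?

Solvent effects are the usual worry, but matched DMSO covers those. What bothers me is letting the end of a long treatment speak for its beginning. Cells under steady pressure can recover, probably by adapting, so an early effect may be gone when I look. Candida yeast given fluconazole with cyclosporin A declines for a day and regrows by the third, for unknown reasons.

If MCL1 dips and returns, I'd wrongly call it independent of CDK9. I can only suspect that in this line, but fresh drug is no guarantee. Zebrafish given flavopiridol daily can regain phosphorylation of CDK9's target, polymerase II Ser2. And in colon cancer cells given other CDK inhibitors, MCL1 can be back within a day while phosphorylation is still down, so a convincing final blot wouldn't protect me.

I'll seed the extra plates and collect treated and vehicle wells at 2, 4, 24 and 48 hours, measuring MCL1, phospho-Ser2 and total polymerase. The earliest clearly inhibited sample gives the direction, and any later reversal counts as possible rebound.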